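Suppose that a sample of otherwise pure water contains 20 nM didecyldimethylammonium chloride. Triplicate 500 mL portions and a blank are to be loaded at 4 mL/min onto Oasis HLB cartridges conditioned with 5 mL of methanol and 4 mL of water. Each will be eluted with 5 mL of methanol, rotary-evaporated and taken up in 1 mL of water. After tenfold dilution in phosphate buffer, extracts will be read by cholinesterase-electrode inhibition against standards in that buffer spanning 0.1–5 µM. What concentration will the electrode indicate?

Each 500 mL portion holds 10 nmol, or about 3.6 µg. Complete recovery into 1 mL gives 10 µM, and the tenfold dilution gives 1 µM, comfortably within your standards.

The cartridge could lose material through breakthrough or incomplete elution. However, two decyl chains give strong retention from water, and a few micrograms is far below the capacity of tens of milligrams of sorbent. HLB also has no designed cation-exchange groups, so 5 mL of methanol should release most of it. Evaporation itself is harmless because the salt is non-volatile, and removing the methanol keeps solvent from affecting the enzyme.

Adsorption to vessels is the more credible loss, since this cation sticks to glass, particularly when redissolved in plain water. As a rough estimate, 20 cm² of flask holding 0.05–0.1 nmol/cm² would retain 1–2 nmol, or 10–20%. Halving the result would take about 5 nmol, which is plausible mainly with large glass vessels or an incompletely rinsed film. Use a small flask, rinse its wall thoroughly and minimise glass contact during loading.

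I would expect a reading near 1 µM but somewhat low, roughly 0.7–1 µM, with the blank showing little inhibition. Dividing by the net 50-fold enrichment gives about 14–20 nM in the original water. Your known 20 nM sample will itself establish the exact recovery.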